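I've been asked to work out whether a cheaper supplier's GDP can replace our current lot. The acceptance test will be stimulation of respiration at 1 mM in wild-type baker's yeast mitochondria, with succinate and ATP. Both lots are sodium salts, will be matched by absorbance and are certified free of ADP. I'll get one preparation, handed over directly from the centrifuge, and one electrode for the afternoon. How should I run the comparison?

Contaminating ADP is the obvious way for a lot to look too active, but the certificates deal with that. What I haven't established is that my test material will stay constant while I feed it one lot after another. A biological preparation can have an opening response that it never repeats. Whatever is tested at that moment looks special, and an ABBA sequence, which cancels steady drift, leaves the whole excess with A.

For this assay, the known pattern is about 2.3-fold stimulation on the first trace and about 1.25-fold on subsequent ones, stable for hours. Why is uncertain, though loss of kinase-bound ADP has been suggested. If I began with our current lot and ran three traces of each, an identical replacement would look nearly 60% weaker. I'd reject perfectly good GDP.

The first trace therefore won't count towards acceptance, and I'll write that down beforehand. I'll run it with the current lot, note the time since isolation and report it by itself. Starting 15–30 minutes on, I'll keep using that lot until two back-to-back increments over baseline agree within our normal precision.

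Only at that point will the new lot enter, interleaved with the old in balanced order. I expect increments near 50 nmol O/min/mg, so I'll let their scatter determine how many pairs I need. A closing trace with the current lot must still match the plateau before I sign off on the comparison.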